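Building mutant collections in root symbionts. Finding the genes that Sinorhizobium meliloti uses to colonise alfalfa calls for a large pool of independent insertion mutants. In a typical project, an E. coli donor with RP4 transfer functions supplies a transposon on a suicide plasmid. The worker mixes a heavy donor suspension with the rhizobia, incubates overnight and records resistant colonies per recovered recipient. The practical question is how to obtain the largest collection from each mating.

Supplying more donors helps only while recipients survive the encounter. A natural conjugative plasmid makes its new host produce an entry-exclusion protein, which discourages further transfer. Common suicide plasmids omit this function. Their recipients remain open to repeated engagement and may die by lethal zygosis. A frequency calculated among survivors does not reveal the loss.

The central remedy is to restore exclusion by adding the RP4 gene trbK to the DNA that is transferred. The cassette occupies a few hundred bases and needs a promoter and ribosome-binding site that function in the rhizobium. Placing it on the donor chromosome gives recipients no protection. Other conjugation systems require their own exclusion genes.

The tested location is within the transposon, where the gene remains permanently and may alter fitness or hinder later complementation by RP4 mating. Where neutral insertions matter, build a backbone version too and compare them, because its presumably transient protection has not been demonstrated. In either design, remove or methylate recipient restriction sites and avoid CRISPR targets. Degraded DNA cannot express trbK, although the cell still faces the donors.

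Next, set up triplicate matings with and without trbK at 1:1, 10:1 and the planned donor ratio. Keep recipient input and duration identical, and include recipients incubated alone. Counterselect the donor, count total and edited recipients, and calculate:

Survival = viable recipients after mating ÷ viable recipients in the donor-free control.

Lethal zygosis is indicated when survival drops as donors increase and is restored by trbK. Select conditions by the absolute number of edited cells per mating, using fewer donors or shorter incubations if deaths continue. Only then adjust transposase expression, as shielding may merely keep yield from falling. Verify the improvement by counting unique insertion sites.

This pilot matters because protection cannot be assumed in every species, and editing gains beyond 10:1 have not been established. Where recipients already survive well, expect little benefit.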